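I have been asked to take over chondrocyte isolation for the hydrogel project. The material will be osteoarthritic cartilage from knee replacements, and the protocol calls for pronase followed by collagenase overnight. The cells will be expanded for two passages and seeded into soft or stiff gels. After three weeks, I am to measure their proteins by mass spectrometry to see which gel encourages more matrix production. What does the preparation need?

Knee chondrocytes, an overnight digest and proteomics together make me pause. I know that living cells change their protein expression in collagenase, with a very large rise in HMOX1. If I wanted to describe what they contained in the patient, I would lightly fix the cartilage before releasing them.

But these cells have to divide and then build matrix. My question concerns what they do in two gels weeks later, and I am making no claim about their proteome in the knee. Fixation would kill them and leave me with no experiment.

So the protocol stands. I will mince the fresh tissue aseptically, give it 1 hour in 0.1% pronase, and shake it overnight in 0.1% type I collagenase, both at 37°C in high-glucose DMEM with 10% fetal bovine serum. Then I will strain, wash, check viability and plate. Each donor's cells will go into both gels at the same passage, so the two conditions share their whole handling history. I am going ahead with unfixed cartilage.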